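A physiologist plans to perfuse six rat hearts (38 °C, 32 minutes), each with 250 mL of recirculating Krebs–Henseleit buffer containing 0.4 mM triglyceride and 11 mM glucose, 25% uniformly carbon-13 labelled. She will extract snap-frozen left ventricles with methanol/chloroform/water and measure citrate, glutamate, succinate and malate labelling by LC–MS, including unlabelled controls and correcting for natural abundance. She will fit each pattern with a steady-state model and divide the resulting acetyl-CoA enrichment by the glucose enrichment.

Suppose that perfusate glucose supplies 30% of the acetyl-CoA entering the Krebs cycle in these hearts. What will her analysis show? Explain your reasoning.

Uniformly labelled glucose yields M+3 pyruvate, which pyruvate dehydrogenase converts to M+2 acetyl-CoA. Unlabelled glucose, triglyceride and endogenous stores supply unlabelled acetyl-CoA. The enrichment of acetyl-CoA is therefore the glucose enrichment multiplied by the share that glucose supplies, here 0.25 × 0.30 = 0.075. The first turn of the cycle produces M+2 intermediates, and later turns redistribute the label into M+1 and other masses, which the model accounts for.

Could the answer depend on her choice of 25% labelling? Enzymes handle labelled and unlabelled glucose almost identically, so the fraction cancels when she divides, and 7.5% enrichment is readily measured after natural abundance correction. The buffer also holds 2.75 mmol of glucose, far more than a heart uses in 32 minutes, so the supply stays steady.

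Nor should the choice of metabolite matter much. The four have different mass patterns, but each is fitted to its own predicted pattern arising from the same acetyl-CoA input. Cycle intermediates turn over rapidly in a beating heart, and even the larger glutamate pool exchanges within minutes, so labelling should be close to steady state at freezing.

**Her analysis will show about 7.5% M+2 acetyl-CoA, giving a glucose contribution of about 30%**, with reasonable agreement among citrate, glutamate, succinate and malate. The remaining 70% comes from unlabelled fuels, including perfusate triglyceride and the heart's own stores.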